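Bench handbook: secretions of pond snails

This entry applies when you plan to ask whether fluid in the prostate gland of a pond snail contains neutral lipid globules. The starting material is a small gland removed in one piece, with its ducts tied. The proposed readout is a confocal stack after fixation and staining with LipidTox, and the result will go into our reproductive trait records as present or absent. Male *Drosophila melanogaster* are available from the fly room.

Compare opened and closed glands before recording an absence. In male accessory glands of the fly *Drosophila willistoni*, LipidTox reveals cavity globules poorly until the organ is punctured. The effect is not established for snail tissue, but if it occurs there, any number of closed glands could give the same false negative.

1. **Slit a few glands and leave a few whole.** This is the essential comparison, because it shows whether the answer depends on exposing the secretion.
2. **Prepare accessory glands from mature virgin *D. melanogaster* males in both ways.** Their globules stain clearly, so they reveal a bad reagent or imaging setup. They cannot vouch for the interior of a closed snail gland.
3. **Fix and stain everything together.** Begin with the fly conditions of 4% paraformaldehyde for 20 minutes and LipidTox at 1:50 in phosphate-buffered saline for one hour. Use matched confocal settings so that the preparations are comparable.
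4. **Look for retained fluid by bright-field and differential interference contrast.** Secretion that has washed away cannot be tested. Visible spheres are worth noting, although their appearance does not prove that they contain lipid.
5. **If slit glands are dark, try another dye on fresh slit glands.** Use LysoTracker Deep Red at 1:100 in the same buffer for one hour, again with controls. It marks the fly globules and offers a check on LipidTox failure, but it is not specific to lipid.
6. **Record what the preparation supports.** Clear LipidTox-positive globules mean present. If they appear only after slitting, make slitting routine. Exposed contents that stay dark with both dyes while controls stain mean no detectable neutral lipid structures.

If the fluid escaped, the controls failed or the two dyes conflict, enter unknown and prepare another set.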